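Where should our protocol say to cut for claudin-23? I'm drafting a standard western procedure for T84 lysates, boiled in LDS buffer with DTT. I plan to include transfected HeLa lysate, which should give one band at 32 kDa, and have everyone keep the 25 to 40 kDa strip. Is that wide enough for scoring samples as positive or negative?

No, leave the membrane whole. Endogenous claudin-23 runs at about 130 kDa in boiled, reduced T84 lysate, although the same antibody finds it at 32 kDa in transfected HeLa. Nobody has established why. Your strip could make positive samples look negative.

That position comes from one antibody and protocol, so identify your own band. Cover roughly 15 to 250 kDa, image entire lanes, and compare two separate, independent shRNAs with a non-silencing control at matched confluence and differentiation. Write the protocol around the band that drops with both.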